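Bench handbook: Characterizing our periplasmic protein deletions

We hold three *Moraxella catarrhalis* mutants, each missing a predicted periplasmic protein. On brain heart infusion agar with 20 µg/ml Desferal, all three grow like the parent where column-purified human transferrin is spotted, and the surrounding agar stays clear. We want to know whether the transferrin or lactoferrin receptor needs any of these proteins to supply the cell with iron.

1. Withhold judgment on the existing plates. At 20 µg/ml, even cells lacking the receptor TbpA can grow fully on purified transferrin, probably on released iron.
2. Pour plates with 10, 20, 30, 40 and 50 µg/ml Desferal. Include the parent and *tbpA* and *lbpA* nulls, because each protein needs its own receptor control.
3. Spread 100 µl of log-phase culture at OD600 0.05. Skip iron starvation, which lowers growth.
4. Spot 5 µl of each iron-loaded protein at 50 mg/ml, with buffer and non-host transferrin to check specificity.
5. Accept only concentrations where the matching null fails and the parent thrives. This is the decisive step. Expect roughly 30–50 µg/ml for transferrin and 20–50 for lactoferrin, but trust your controls, since these are visual estimates for one strain background.
6. Run the deletions and nulls at both extremes, because failure only at the top suggests an accessory role. Confirm with complementation and double mutants.
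7. To measure partial defects, suspend each patch in 1 ml of buffered saline and read OD600 for five or six replicates.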